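## Capped and uncapped CKGC

The short peptide Cys-Lys-Gly-Cys (CKGC) protects at least one human T-cell line from Fas-triggered apoptosis when it is capped (N-acetylated and C-amidated) and pretreated with dithiothreitol (DTT). Protection starts around 400 μM, and at 600 μM, ATP stays near the level in unchallenged cells. The effect depends on the cysteines: the serine version does not protect.

With free ends, CKGC and its mirror-image D-form reportedly damage cells severely, at unspecified doses, while the uncapped serine version is reportedly harmless. The free ends are a possible but unproven cause. Impurities or oxidation products in cysteine peptide preparations could instead be responsible.

Ordering by sequence alone usually gets you free ends. Borrowing the capped peptide's dose for that material risks harming the cells you meant to rescue.

## Ordering and pretreating the peptide

By default, order Ac-CKGC-NH2, with Ac-SKGS-NH2 as the control, and confirm the ends on the certificate. This is a workable form, though its advantage over uncapped peptide is not established.

For protection against Fas, pretreat both with DTT in water for 30 minutes at 37°C. Without this step, capped CKGC modestly reduces dead-cell staining in these T cells but does not preserve ATP. The nominal DTT concentration is 4.5 μM during pretreatment and 0.2 μM in the culture. That is far too little to reduce most of the peptide, so the unit may be wrong. Whatever amount you use, match the final concentration in your controls.

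## Other forms and settings

The capped D-form also protects these T cells against Fas. In the same cells, capped, pretreated CKGC is reportedly much weaker against mitochondrial apoptosis and necroptosis. At only 20–50 μM, capped CKGC keeps cultured embryonic mouse dopaminergic neurons alive without added survival factors. For other uncapped cysteine peptides, or those with one free end, neither harm nor safety is established, so check them in your own cells.

## Before using an uncapped stock

Run one plate of peptide alone, prepared as you will use it, at 10–600 μM against vehicle matched for pH and DTT. Use your intended medium, cell density and exposure time, and read ATP and dead-cell staining.

If viability at your intended dose stays around 90% of vehicle or higher, go on to test protection with that stock. If it falls lower, set the stock aside and try fresh capped peptide first, checking it the same way.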